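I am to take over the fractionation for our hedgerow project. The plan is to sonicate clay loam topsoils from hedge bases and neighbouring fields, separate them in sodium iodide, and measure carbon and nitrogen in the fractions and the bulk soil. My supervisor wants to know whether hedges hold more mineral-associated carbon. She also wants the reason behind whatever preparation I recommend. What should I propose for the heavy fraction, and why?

I should leave it unwashed. Three water washes take about a tenth of total organic carbon from topsoil, ranging from next to nothing to a fifth. Hedge and field soils needn't lose equally, so rinsing could distort the very difference she wants.

That loss is established, but I must tell her its cause is not. Rinsing sodium-loaded soil may disperse particles and dissolve organic matter as salinity drops and pH climbs. Or shaking in water may simply remove soluble carbon and fine particles, regardless of sodium. My advice holds either way.

I'll assay the iodide powder for carbon and nitrogen and ask whether our analyser tolerates it. Then I'll draw off the liquid and dry, weigh and homogenise the salty residue. Concentration times residue mass, over starting dry soil mass, gives the pool. With salt in both terms, dilution cancels.

Even nitrogen-free iodide recovers only half to four-fifths of soil nitrogen, washed or not, and nobody knows why. I'll propose unwashed carbon measurements, with carbon and nitrogen recoveries each checked against bulk soil.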